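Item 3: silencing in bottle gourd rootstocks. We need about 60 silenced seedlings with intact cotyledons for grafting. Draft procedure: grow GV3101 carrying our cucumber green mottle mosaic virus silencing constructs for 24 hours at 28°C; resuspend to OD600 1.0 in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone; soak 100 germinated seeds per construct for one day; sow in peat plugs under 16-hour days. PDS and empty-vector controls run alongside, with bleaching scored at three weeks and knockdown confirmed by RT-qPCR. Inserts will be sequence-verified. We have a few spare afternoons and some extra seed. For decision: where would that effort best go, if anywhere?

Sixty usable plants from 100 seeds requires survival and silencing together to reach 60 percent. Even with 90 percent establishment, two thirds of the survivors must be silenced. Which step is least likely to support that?

The virus naturally infects bottle gourd, and sequencing covers construct errors. The soak is less secure. An OD600 of 1.0 is customary for infiltrating established leaves, but here a whole germinating seed sits in that suspension for a day. Does the number carry over? More bacteria could mean more infections, or they could stress the seedling and provoke its defences. Argument cannot say which effect wins.

The empirical answer, on limited evidence, is that a day-long soak at 1.0 can leave only a minority of bottle gourd seedlings silenced, whereas plain soaking near 0.4 can silence most. The cause is unproven. Controls run alongside would reveal such a shortfall only after the batch was spent.

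The spare effort should go into a PDS density trial before the main sowing. Soak about 30 germinated seeds each at OD600 0.2, 0.4, 0.6 and 1.0 for one day, with empty-vector plants at matching densities, since heavy inoculation can itself mimic bleaching. At three weeks, count bleached seedlings with intact cotyledons per seed treated, and use the best density for production.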